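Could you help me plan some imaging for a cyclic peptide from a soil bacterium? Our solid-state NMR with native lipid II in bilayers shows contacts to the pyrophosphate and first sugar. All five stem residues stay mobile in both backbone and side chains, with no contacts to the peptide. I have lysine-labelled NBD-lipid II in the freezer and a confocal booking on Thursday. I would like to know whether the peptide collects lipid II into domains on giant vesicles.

Make your vesicles with the probe you already have. Label position becomes a problem when a ligand engages the pentapeptide, because a dye on the lysine can then hide clustering altogether. A micelle model or a mobile lysine side chain alone would not exclude that. Your data come from bilayers and show that the whole stem, including its backbone, is free, so you have no need to synthesise a tail-labelled version.

On Thursday, electroform DOPC vesicles containing about 0.4 mol% probe in 300 mM sucrose, keeping them shaded. Coat your slides with BSA and add the peptide in 300 mM glucose. Set up one chamber with glucose and the peptide's solvent alone. Add vesicles from the same batch to every chamber and give them time to sink.

Excite at 488 nm and examine the untreated chamber first, where the rims should be evenly bright. Keep those settings for the treated chambers and look for patches absent from the control. Cover concentrations below and above the minimum inhibitory concentration, so that you can see whether domains begin near the dose that stops growth.

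If patches appear, report that the peptide clusters lipid II. If the rims stay smooth, obstruction at the stem is an unlikely explanation, although a firm negative still deserves the routine checks of a second label position and binding to labelled versus native lipid II.

Before relating the images to bacteria, repeat in 1:1 DOPC/DOPG with and without 1 mM calcium, since neutral and anionic membranes can behave differently. Should you also want to claim that the peptide itself assembles, use atomic force microscopy on supported bilayers with 1 mol% native lipid II, alongside bilayers without it. Fluorescent domains alone establish neither oligomerisation nor how the peptide kills.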